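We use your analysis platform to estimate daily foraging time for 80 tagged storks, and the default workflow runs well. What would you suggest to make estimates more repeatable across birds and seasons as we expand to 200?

The biggest gain would come from fixing one reference classifier and applying it to every bird, so that the definition of foraging doesn't shift whenever you add data. Build it from a balanced sample of your current storks across ages, sites and seasons, and save its parameters, settings and software version. Check whether your workflow refits on each run; if it can't reuse a model, do that step in a script.

Next, standardise the inputs. Resample to one fix interval that all tags can sustain in winter, when solar charging drops, and keep tag placement consistent. Define daylight by sun elevation, require something like 80% daylight coverage per day, and report both foraging hours and the proportion of observed daylight, since day length changes with season and migration.

Validate on 15 to 20 birds withheld from fitting, using observations or labelled accelerometer data. Include landfill feeders if you have them, because nearly stationary feeding can look like resting. If you use a pooled hidden Markov model with one search state, it may also undercount birds that search widely, so try a second search state if slow, winding feeding stretches are labelled transit. Add season or habitat effects only where those checks show bias, and use bird as a random effect when comparing daily estimates.

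Before expanding, set aside a few dozen bird-days as a benchmark and rerun them after every software or settings change. If the new birds get a different tag model, deploy both types in the same sites and season so that hardware isn't confounded with year.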